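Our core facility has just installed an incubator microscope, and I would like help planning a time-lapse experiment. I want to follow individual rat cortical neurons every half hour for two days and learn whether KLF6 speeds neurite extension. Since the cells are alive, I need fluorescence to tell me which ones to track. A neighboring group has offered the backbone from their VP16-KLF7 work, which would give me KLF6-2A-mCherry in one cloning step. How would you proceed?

I would put the fluorescent protein on a different plasmid from KLF6. The borrowed design is fine for VP16-KLF7, but it can wipe out most of the extra growth that KLF6 produces. Frequent imaging cannot recover growth that never happened, and bright red cells would give you no warning.

Build a CMV plasmid carrying wildtype KLF6 with its stop codon and no tag or VP16 domain. Make each transfection 80% this plasmid and 20% EGFP plasmid. Control dishes get the same amount of DNA, with EBFP replacing KLF6. Take neurons at about a week of age, when slower baseline growth makes a benefit easier to see.

Track the green cells, roughly 90% or more of which should express both plasmids. After the last frame, fix the dishes and stain for KLF6, then adjust the mixture if the overlap is poor. Compare mean extension rates per culture across at least three litters.

Support for this caution comes from a single laboratory, and it is unknown whether IRES or reporter-first vectors do better. If you need one plasmid, film it beside untagged KLF6 and accept it only if its gain over control is about equally large.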